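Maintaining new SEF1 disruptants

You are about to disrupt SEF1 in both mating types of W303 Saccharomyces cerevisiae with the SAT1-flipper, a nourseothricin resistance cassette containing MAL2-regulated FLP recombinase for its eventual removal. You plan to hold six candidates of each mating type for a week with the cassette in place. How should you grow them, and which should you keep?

1. Select and maintain candidates on YPD rich agar with 10 or 75 µg/mL nourseothricin. These W303 disruptants grow on selective agar but poorly in selective broth.
2. Streak the parent alongside them, because the dose must stop untransformed cells.
3. Verify each candidate by PCR, since resistance does not prove correct insertion.
4. Before depending on nourseothricin broth, confirm that a verified clone grows well in it while the parent fails. Otherwise you risk harvesting too few cells.
5. Keep every verified clone, including those that fail in broth.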